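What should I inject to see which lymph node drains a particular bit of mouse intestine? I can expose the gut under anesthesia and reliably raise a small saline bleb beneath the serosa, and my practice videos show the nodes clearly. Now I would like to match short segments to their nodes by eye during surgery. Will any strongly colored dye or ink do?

No, use black Chinese calligraphy ink, such as AMI. Start recording, then inject 10 µl subserosally. It stays near the needle site and blackens the draining node within seconds.

Other black tracers are not substitutes. India ink and graphite leave a spot without visible drainage, while 2% Evans blue and Chicago blue drain but spread too far to link one segment to its node.

This ranking is qualitative and covers one brand per ink, so test your bottle in the ileum. You want a compact deposit, with a darkened lymphatic and node inside a minute.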